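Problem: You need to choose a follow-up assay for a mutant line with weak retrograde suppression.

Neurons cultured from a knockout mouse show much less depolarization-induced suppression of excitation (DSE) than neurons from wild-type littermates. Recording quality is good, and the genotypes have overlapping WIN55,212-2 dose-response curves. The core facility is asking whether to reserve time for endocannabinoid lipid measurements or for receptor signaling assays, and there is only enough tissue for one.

Cause of the uncertainty: These data do not yet locate the defect. Even an unchanged WIN EC50 is compatible with badly compromised CB1 signaling. The likely explanation is that an efficacious ligand has receptors to spare, whereas weaker ligands do not.

Action: Complete the following before booking, giving priority to steps 1 and 2.

1. Bypass synthesis by applying 2-AG to cultures of both genotypes prepared in parallel. Cover about 0.1–10 µM, widening the range if either curve lacks a plateau. Half-maximal inhibition in controls should fall at several hundred nanomolar.
2. Challenge the receptors with the partial agonist THC at about 0.01–1 µM. Hold stimulation at 0.1 Hz, as higher frequencies diminish its effect.
3. Collect WIN comparison data at that frequency too.
4. Convert amplitudes to percent inhibition with 100 × (1 − drug/baseline). Compare the EC50 and maximum from logistic fits. For responses too flat to fit, run a two-way ANOVA on concentrations common to both genotypes.
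5. Where 2-AG has lost effectiveness, block its hydrolysis with 1 µM JZL184 and reapply a submaximal concentration. Verify the block by looking for slower recovery from DSE. If the gap remains, increased degradation is an unlikely explanation.
6. Look for a broader presynaptic Gi/o defect using adenosine A1 agonists. Pair 10 nM cyclopentyladenosine with 30 nM capadenoson, because the full agonist alone could miss a loss here as well.

Decision: Book receptor signaling assays when the knockout responds poorly to 2-AG and THC. Book lipid measurements when both, like WIN, act normally.

Cautions: Describe a deficit as diminished function, since altered ligand-specific coupling could produce it without receptor loss. Inhibitory terminals may be much richer in CB1 and need their own recordings. This advice rests on sparse culture data, and results elsewhere vary. Check that your agonist pattern repeats in an independent plating before committing the tissue.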